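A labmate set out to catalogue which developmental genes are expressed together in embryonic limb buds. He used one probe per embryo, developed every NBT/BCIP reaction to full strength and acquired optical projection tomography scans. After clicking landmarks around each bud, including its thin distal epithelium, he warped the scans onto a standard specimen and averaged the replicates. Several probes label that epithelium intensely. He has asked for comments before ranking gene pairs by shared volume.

The epithelium carrying his darkest stain is also the tissue supplying his landmarks. Precipitate blocks autofluorescence, so the anatomical image will be weakest exactly where those genes are expressed. One might suppose that clicking below the lost surface would throw the signal outward and understate overlap. In practice it is carried into the mesenchyme, probably through both poor landmarks and limited resolution. His ranking would reward false epithelial and mesenchymal pairings.

The existing scans can still outline broad territories, provided overlap next to stained epithelium is labelled a likely artefact. For anything finer, I recommend this sequence.

1. Move the strong epithelial probes to fluorescent tyramide detection with a peroxidase-linked antibody, dropping glutaraldehyde to hold down background. This should help, although the supporting evidence is slight and some overlap will persist.
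2. Scan a range of staining depths for the remaining probes, and select one that reveals expression without punching holes in the anatomy.
3. Prepare an unstained, stage-matched standard in 4% paraformaldehyde plus 0.2% glutaraldehyde for strong autofluorescence.
4. Set landmarks on the distal ridge, where the bud meets the flank, and at proportional distances along its axes. Compute a thin-plate spline from the anatomy, verify it against the standard, and reuse it for the signal.
5. Merge roughly four or more embryos for each unfamiliar pattern. A voxelwise median is conservative and resists outliers, whereas his mean gives fuller domains weighted toward dark specimens. Both retain any error that every embryo shares.
6. Run markers of adjacent, separate tissues through the same process. Leave unranked any pair whose overlap is about as deep as theirs.
7. Check interesting pairs in unwarped scans, sections or a double-labelled embryo. Some genes truly span both layers, and warped data cannot reliably identify them.

He should also restrict intensity comparisons to gradients within one embryo, since chromogenic staining understates high expression.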